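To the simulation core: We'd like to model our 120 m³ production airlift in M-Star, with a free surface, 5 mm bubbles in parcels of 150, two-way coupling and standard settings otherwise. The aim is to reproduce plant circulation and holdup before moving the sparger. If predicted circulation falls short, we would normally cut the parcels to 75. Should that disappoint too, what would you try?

Reply: Both attempts let one tracked point speak for many of the bodies driving the flow. When a point's force rises less than proportionally with the number it represents, much of the drive disappears, and modestly smaller groups recover little of it.

The fraction transmitted is N^(n−1), for parcel size N and third-law coupling exponent n. M-Star's default has been 0.5, giving about 8% at 150 and 12% at 75. Even parcels of 50 halve pilot circulation while kLa scarcely moves. You could end up blaming the sparger for a numerical weakness.

We would check and raise the exponent first. A value of 1 reproduces individual-bubble velocities at pilot scale, but at your size it can concentrate too much force in single cells. If the surface becomes unstable or gas fractions exceed one, try 0.9, remembering that parcels of 150 then transmit only about 60% of the force. Run several parcel sizes at that exponent and fit mean velocity to U = U₁N^β, treating U₁ as only a rough individual-bubble estimate. A reduced exponent may mimic real swarm effects in a large, heavily gassed vessel, so please send measured circulation and holdup, against which we will validate N and n together.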